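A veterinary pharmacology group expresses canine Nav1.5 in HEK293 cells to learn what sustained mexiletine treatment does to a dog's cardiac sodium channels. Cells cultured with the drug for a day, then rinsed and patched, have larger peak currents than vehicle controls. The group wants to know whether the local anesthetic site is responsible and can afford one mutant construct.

**1. The current grew over a day and was measured after rinsing. Why does that matter?**

It suggests a chaperone-like action, which can depend on different residues from acute block. F1760 (human numbering) dominates block, yet mexiletine still enhances F1760A current. Testing only that mutant could wrongly exclude the whole site.

**2. Which construct should the group make?**

It should align the canine and human proteins and make the equivalent of Y1767A, which removes enhancement in the human channel. Docking suggests that this tyrosine turns toward a fenestration in closed or inactivated channels, where neutral mexiletine can contact it without reaching F1760.

**3. How is the construct tested?**

Divide each wild-type and mutant transfection between 100 µM mexiletine and vehicle for 24 hours. Rinse, then record from about −140 mV, confirming full availability. Divide treated by vehicle peak current density, and test the construct-by-treatment interaction with cells nested within transfections. A ratio that falls to about one in the mutant supports a binding requirement in the canine channel, although altered folding or gating could also explain it.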